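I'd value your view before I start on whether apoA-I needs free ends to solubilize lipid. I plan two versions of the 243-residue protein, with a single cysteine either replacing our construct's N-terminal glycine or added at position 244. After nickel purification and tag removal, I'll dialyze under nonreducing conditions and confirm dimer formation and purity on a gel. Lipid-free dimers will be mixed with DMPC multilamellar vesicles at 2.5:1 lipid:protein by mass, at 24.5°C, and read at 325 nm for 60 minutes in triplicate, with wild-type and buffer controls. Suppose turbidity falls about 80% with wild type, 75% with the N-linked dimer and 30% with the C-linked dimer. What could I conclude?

The comparison turns on what distinguishes the dimers from wild type besides the tether. One difference is the cysteine itself. To explain the result, a single residue appended after position 243 would have to remove more than half of the clearance. It replaces nothing and leaves the hydrophobic face of the C-terminal lipid-binding helix intact, so an effect that large is unlikely. The N-linked dimer cannot control for this, since its cysteine lies elsewhere, but reducing the C-linked dimer with DTT, alongside DTT-treated wild type, should restore activity and settle the point.

Dimerization also halves the number of molecules. However, dosing by mass supplies the same number of apoA-I chains per lipid, and both dimers share the doubled size. That difference therefore cancels between them, and the nearly normal N-linked result shows that it costs little.

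Self-association need not cancel, because the C-terminal region drives it. Joining two such regions could make them pack against each other, which a denaturing gel would miss. This would be a mechanism by which the tether acts, so it limits the interpretation without making the result an artefact.

The supported conclusion is that efficient DMPC solubilization depends on an unconstrained C-terminus, while joining the N-termini has little effect. This fits the role of the C-terminal helix in initiating lipid insertion. The 30% fall, judged against buffer, indicates impairment rather than an absolute requirement. The time courses will help show whether clearance is simply slower, although turbidity alone cannot distinguish lost mobility from burial of the helix.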